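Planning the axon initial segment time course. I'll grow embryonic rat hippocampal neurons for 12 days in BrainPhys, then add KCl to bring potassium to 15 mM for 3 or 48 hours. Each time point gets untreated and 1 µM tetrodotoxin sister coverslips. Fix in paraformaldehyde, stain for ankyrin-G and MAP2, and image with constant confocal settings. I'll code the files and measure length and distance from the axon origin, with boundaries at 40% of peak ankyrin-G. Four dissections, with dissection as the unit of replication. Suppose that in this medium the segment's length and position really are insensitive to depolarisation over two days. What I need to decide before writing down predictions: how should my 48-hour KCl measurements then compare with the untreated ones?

If depolarisation has no effect, a difference would have to come from something else that the KCl does, and the obvious candidate is osmolality. BrainPhys already contains about 4 mM potassium, so I'm adding about 11 mM KCl, or roughly 20 mOsm/kg on a background near 300. That 7% rise could shrink cell volume by a similar fraction at most, or about 2% in linear dimensions, before volume regulation offsets it. Even if a 30 µm segment shrank in proportion, it would lose under a micrometre, and the ankyrin-G scaffold is anchored to the cytoskeleton. I have no good reason to predict a lasting osmotic shift.

Maturation between days 12 and 14 is shared by sister coverslips, and the relative threshold makes the boundaries insensitive to overall staining brightness. I'll compare within each dissection and report the four paired differences with a confidence interval.

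My prediction is that the 48-hour KCl coverslips will match their untreated sisters in both segment length and distance from the axon origin, with differences scattered around zero.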